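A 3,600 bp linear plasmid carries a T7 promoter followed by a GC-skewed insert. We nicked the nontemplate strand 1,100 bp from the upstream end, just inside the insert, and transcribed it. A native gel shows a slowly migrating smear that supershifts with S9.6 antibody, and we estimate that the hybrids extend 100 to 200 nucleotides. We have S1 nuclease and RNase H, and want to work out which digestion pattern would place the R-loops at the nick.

Add RNase H and S1 together, and look for more breakage than S1 gives alone. The reason follows from tracking each strand.

RNA pairs with the template from the nick onward. The displaced strand has a free end, so it can peel away and fold, apparently into ordinary hairpins. S1 alone can trim this flap, but the hybrid shields the template and holds the molecule together. RNase H removes that shield. Intact DNA would now zip shut, whereas a folded flap returns slowly or never, letting S1 cut through the bare template.

For length L, nick position n and hybrid length h, digestion removes the interval from n to n + h. That leaves a sharp band at n = 1,100 bp and a smear at L − n − h = 2,300 to 2,400 bp. Much DNA stays full length.

Choose an S1 dose that barely cuts nicked, untranscribed DNA. Since the evidence comes from one region in vitro, verify that strong products in your insert require nicking, transcription and both enzymes by omitting each in turn.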